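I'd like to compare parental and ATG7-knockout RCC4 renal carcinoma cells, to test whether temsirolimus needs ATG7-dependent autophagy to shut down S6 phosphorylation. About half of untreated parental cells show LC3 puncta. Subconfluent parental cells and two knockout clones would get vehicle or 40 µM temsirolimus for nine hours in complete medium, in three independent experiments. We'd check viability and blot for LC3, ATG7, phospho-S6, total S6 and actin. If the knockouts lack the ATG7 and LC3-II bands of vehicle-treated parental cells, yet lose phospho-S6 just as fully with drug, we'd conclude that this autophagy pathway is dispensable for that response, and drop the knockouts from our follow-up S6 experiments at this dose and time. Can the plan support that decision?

The dose is the first thing that draws attention. Temsirolimus inhibits mTORC1 signalling at nanomolar concentrations, so 40 µM is a thousandfold or more above what is usually needed. Such an excess could hide a shift in sensitivity, and nine hours could hide a delay, since S6 phosphorylation normally falls within an hour or two. That would undermine a claim that autophagy never influences the response. The proposed decision, however, applies only to this dose and time, which are exactly the conditions tested.

A more serious possibility is that phospho-S6 disappears because the cells are dying, as off-target toxicity is plausible at this concentration. The viability check addresses that directly, while total S6 and actin distinguish dephosphorylation from loss of protein. Subconfluent cultures in complete medium should also retain a starting signal, and each clone's vehicle lane will show whether there was phosphorylation to lose.

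The comparison would also be uninformative if the pathway were absent in the parent or still working in the knockouts. Puncta in half the parental cells do not prove flux, but together with a parental LC3-II band they indicate that the ATG7-dependent machinery operates. Loss of both ATG7 and LC3-II would show that the protein and its lipidation activity are gone, and the drug-treated lanes offer a further chance to reveal residual activity. A flux assay would add little, because the inference depends on the response persisting without the pathway, whatever its rate in parental cells.

ATG7-independent forms of autophagy could remain, but the conclusion is confined to the ATG7-dependent route. Clonal adaptation could in principle conceal a requirement, yet two clones make an individual quirk unlikely, and no compensation is needed to explain the expected result. Temsirolimus binds FKBP12 and inhibits mTORC1 directly, after which S6 kinase activity falls and phosphatases clear the phosphate from S6. None of those steps requires an autophagosome. Three independent experiments are reasonable for judging a near-complete loss of signal.

The plan can support the decision, and I would proceed as written. If viable, validated knockouts lose phospho-S6 as fully as parental cells, conclude that ATG7-dependent autophagy is dispensable for this response at 40 µM and nine hours, and drop them from those follow-up experiments.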